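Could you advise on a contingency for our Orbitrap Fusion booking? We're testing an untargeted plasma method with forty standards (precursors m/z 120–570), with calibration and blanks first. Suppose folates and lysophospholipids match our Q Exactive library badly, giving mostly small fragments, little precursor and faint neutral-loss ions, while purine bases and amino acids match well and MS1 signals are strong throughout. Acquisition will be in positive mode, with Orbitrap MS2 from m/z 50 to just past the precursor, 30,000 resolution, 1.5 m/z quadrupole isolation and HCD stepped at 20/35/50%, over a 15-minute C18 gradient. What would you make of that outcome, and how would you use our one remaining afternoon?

Strong MS1 signals would argue against poor ionisation, degraded standards or chromatographic losses, and good purine and amino acid matches would make a general calibration or isolation fault unlikely. Co-isolation should add stray peaks, which wouldn't explain missing heavy ions. What folates and lysophospholipids share is mass, with precursors mostly around m/z 440–570, far above the compounds that work.

Excess collision energy is the tempting explanation. Normalised energies don't transfer exactly between a Fusion and a Q Exactive, and both classes fragment readily, with lysophosphatidylcholines collapsing largely to m/z 184. Still, your 20% step should preserve some precursor and early neutral-loss products unless the offset is substantial. Energy remains possible, but I wouldn't give it the whole afternoon on that evidence.

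The scan range could produce the same appearance. The first mass influences the RF settings used to trap and transfer ions, and settings that accommodate m/z 50 confine heavy ions less effectively, though reports of such losses on the Fusion are mixed across labs. A purine at 150 spans only a threefold range, whereas a lipid at 550 spans elevenfold. Its surviving precursor and large fragments could be formed normally and then lost before detection, leaving a spectrum that looks overfragmented. MS1 would stay strong because it uses its own range. That is my leading suspicion, and lowering the energy would then distort the fragmentation without curing the loss.

The two explanations separate quickly. Take one folate and one lysophospholipid, hold the energies and injection time fixed, and compare first masses of 50 and about 120. Look at absolute precursor and neutral-loss intensities, since simply excluding small peaks can improve a match score. If the heavy ions recover, use a higher first mass for heavy precursors and keep 50 for light ones, accepting the loss of a few small lipid fragments. If they don't, run a short series of lower energies on those two standards and adopt the best match.

I would give that comparison the first hour, then spend the rest of the booking running all forty standards with the revised method.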